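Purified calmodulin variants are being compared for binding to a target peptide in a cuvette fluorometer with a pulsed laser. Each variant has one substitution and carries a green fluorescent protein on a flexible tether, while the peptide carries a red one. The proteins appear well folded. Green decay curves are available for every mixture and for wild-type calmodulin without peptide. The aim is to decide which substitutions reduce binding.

Transfer removes a fraction E of donor excitations, so a mixture's amplitude-weighted lifetime is τDA = τD(1 − E). One reading therefore contains two unknowns. Raising the unquenched lifetime τD by a tenth almost exactly offsets 10% transfer.

Using wild-type τD assumes that this never happens, yet even distant mutations can bring shifts of that order, for unknown reasons and at an unknown frequency. Measure every variant without the red peptide, in the same buffer and session. Then solve E = 1 − τDA/τD with that variant's own two values.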